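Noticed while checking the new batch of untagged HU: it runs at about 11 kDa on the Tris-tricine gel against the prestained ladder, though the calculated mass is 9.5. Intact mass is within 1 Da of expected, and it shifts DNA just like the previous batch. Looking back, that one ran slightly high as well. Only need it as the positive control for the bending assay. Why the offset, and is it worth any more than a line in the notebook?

A line in the notebook is all it needs. The intact mass matches, it shifts DNA normally, and the previous batch ran high too, so go ahead and use it as your positive control.

Two ordinary effects can account for the offset:

1. HU is small and basic. Its positive charge offsets some of the charge from bound SDS, which tends to slow it down, much as happens with histones.
2. Prestained ladders give approximate sizes. The dye changes each marker's mobility, and the apparent masses depend on the buffer system, so values quoted for Tris-glycine may not hold in tricine.

An extra 1.5 kDa of real protein would have been obvious by mass spectrometry. For the entry, something like this will do: "HU runs at about 11 kDa on Tris-tricine (calculated 9.5), as did the previous batch; intact mass within 1 Da, DNA shift unchanged." Add the ladder name and gel image so the next person knows where to expect the band.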